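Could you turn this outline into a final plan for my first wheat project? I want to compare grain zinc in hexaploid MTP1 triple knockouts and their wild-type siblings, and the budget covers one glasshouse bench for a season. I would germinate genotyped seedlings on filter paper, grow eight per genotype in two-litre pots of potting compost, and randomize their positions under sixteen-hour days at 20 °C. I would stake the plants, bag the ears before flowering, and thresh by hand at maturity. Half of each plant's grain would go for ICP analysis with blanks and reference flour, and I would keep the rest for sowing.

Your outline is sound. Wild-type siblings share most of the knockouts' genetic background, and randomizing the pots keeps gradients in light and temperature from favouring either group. That soundness holds only if the mutant survives your conditions well enough to produce the tissue you want to measure. With one season available, it matters whether plants lacking all their MTP1 stay fertile on a normal zinc supply. General physiology would not settle this, and it had to be discovered by raising them. In ordinary compost their flowers tend to accumulate toxic zinc, both male and female organs fail, and there is nothing to analyse or sow.

For the final plan, replace the compost with equal volumes of sand and perlite for both genotypes, starting at the seedling stage. Water three times weekly with an otherwise complete feed containing 0.005 µM ZnSO₄, about a hundredth of the usual level. Support for this remedy is still limited, so test pollen with iodine before bagging, as starchless pollen suggests that toxicity persists. Also keep a few siblings with one functional allele as a seed reserve. Your replication, bench conditions and ICP procedure can stay as written.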